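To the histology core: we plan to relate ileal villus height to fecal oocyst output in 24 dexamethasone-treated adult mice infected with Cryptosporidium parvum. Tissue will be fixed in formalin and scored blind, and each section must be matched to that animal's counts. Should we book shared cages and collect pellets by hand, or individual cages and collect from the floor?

Floor collection identifies a sample by changing its donor's surroundings for the whole experiment. A collection method that reaches so far into an animal's life can become a treatment in itself.

Here that treatment is solitude, which lowers shedding in this model for unknown reasons. Your counts would crowd toward zero, and with so little range you could miss a real relationship with villus damage.

Please book six cages of four. Single housing can substantially weaken the infection: expect roughly six mice in ten to shed, instead of more than nine, and at much lower output, although the exact size is uncertain. Ear-mark the animals and take pellets directly, or give each about ten minutes in a clean beaker before returning it. Sample every mouse repeatedly, keep the nonshedders, and send cage numbers with the tissue so that cage enters the analysis.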